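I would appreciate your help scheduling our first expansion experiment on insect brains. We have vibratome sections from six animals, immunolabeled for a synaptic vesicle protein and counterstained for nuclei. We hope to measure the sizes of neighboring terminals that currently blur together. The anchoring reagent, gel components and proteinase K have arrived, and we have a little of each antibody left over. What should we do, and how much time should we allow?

Check your antibody stocks first, because you should plan to stain these samples twice. Embedding and digestion remove some label, and expansion dilutes the rest roughly 30- to 40-fold. Protease-treated tissue can still bind fresh antibodies, making the terminals considerably brighter.

1. Reserve one unexpanded section per animal.
2. Anchor the others overnight in 0.1 mg/ml Acryloyl-X, polymerize for 2–2.5 hours at 37 °C, and digest overnight in 8 U/ml proteinase K at room temperature.
3. Wash thoroughly in PBS, then reapply your primary exactly as before.
4. Wash and reapply the secondary, using 1:250 in PBS with 1% goat serum for two days at 4 °C.
5. Wash, then change the water six times, 15 minutes each.
6. Divide terminal lengths by each specimen's ratio of expanded to unexpanded mean nuclear diameter, using ten nuclei of one type per section.

Allow about a week, with at least four days for steps 3 and 4. The benefit is not established for every antibody, so include a once-stained gel and a no-primary control to see whether yours gains specific signal.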